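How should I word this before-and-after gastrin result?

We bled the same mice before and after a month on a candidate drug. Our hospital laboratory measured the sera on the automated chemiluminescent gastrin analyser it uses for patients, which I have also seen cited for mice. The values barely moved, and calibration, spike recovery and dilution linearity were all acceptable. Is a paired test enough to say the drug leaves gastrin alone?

Best answer: People usually trust those checks, but none proves that human-directed antibodies detect mouse gastrin. Submit sera from several known hypergastrinaemic mice, such as acid-deficient mutants, plus matched normals, and dilute a high serum into the normal range. Calculate exp(mean ln high − mean ln normal). If the expected elevation is missing or strongly compressed, your result is uninformative, and you should retest by mouse-validated radioimmunoassay. Otherwise, run your paired test on logs. Evidence for this failure involves just one ELISA, so let these controls decide about your analyser.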